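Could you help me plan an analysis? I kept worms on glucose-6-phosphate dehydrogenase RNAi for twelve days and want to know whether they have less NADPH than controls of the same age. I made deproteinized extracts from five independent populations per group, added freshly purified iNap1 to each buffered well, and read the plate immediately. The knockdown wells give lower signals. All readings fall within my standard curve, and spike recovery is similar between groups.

A hasty conclusion could mistake lost sensor for lost NADPH if iNap1 had spent those twelve days inside the worms, where prolonged redox disruption may extinguish it. Yours was added fresh to the wells, so that concern does not apply, and you can analyze the plate as usual.

Subtract blanks, convert signals to NADPH using your standard curve, correct for dilution, and divide by the amount of starting material. Compare groups with each population as one replicate, and report the difference with a confidence interval. Lower normalized values mean less extractable NADPH.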